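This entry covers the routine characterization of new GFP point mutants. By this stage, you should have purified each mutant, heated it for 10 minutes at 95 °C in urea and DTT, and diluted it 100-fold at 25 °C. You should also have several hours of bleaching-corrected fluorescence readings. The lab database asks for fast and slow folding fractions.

1. Fit three exponentials with unconstrained rates, because even unreduced GFP can show maturation, typically 10–20% of recovery near 0.02 min⁻¹. Discard an unsupported third term.

2. Repeat with 5 mM dithionite during denaturation only, and fit reoxidation in aerated buffer to one exponential. Do this for every mutant, since maturation rates vary.

3. If the slowest rate matches reoxidation, enter A1/(A1 + A2) and A2/(A1 + A2), because including A3 shrinks both fractions. Otherwise, investigate trapping or aggregation.

4. Check doubtful assignments without oxygen, which should block maturation, because rate agreement is indirect evidence.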